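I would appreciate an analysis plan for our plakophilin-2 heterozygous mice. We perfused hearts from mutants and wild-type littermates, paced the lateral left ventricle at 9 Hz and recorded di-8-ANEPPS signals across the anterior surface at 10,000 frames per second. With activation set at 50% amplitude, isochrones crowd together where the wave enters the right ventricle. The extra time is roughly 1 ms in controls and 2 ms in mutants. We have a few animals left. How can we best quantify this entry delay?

Look at the right ventricular upstrokes first, because both delays are small enough to be entirely optical. Light from the septum probably passes through the thin free wall, adding a slow climb after the local fast rise. That increases the amplitude and can postpone the 50% point by around 2 ms. If your genotypes differ in wall thickness or activation sequence, their errors could differ too.

1. Return to the raw recordings and filter as little as possible. Your dye and frame rate can resolve both phases, so avoid downsampling.

2. Label each upstroke as a uniform rise, a slow foot before a fast rise, or a fast rise before a slow phase. Overlay the labels on your isochrones. If the third class begins where the lines crowd, suspect artifact.

3. Recalculate activation in both ventricles from the maximum of the Savitzky–Golay derivative. Pick the shortest window that keeps the maximum stable, and check that it sits on the initial fast component.

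4. Plot the 50% time minus the derivative time at each pixel, and redo the delays and velocities for each genotype. Any shrinkage shows dependence on the criterion. Retiming only cuts the error by about half, so a surviving millisecond does not prove slow conduction.

5. Use your remaining animals for simultaneous unipolar recordings on both sides of the boundary. Time each electrogram at its steepest downstroke, and subtract that from the mean time of the surrounding pixels. Keep these errors separate by region, shape and genotype, because pooling hides a local bias. Uniform upstrokes should agree closely with the electrodes.

The septal explanation is an inference, and the error sizes have little data behind them, so do not subtract a fixed offset. If the electrodes show the delay, you can call it real. Until then, present both optical timings and make no conduction claim for these lags where the upstrokes have two phases.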